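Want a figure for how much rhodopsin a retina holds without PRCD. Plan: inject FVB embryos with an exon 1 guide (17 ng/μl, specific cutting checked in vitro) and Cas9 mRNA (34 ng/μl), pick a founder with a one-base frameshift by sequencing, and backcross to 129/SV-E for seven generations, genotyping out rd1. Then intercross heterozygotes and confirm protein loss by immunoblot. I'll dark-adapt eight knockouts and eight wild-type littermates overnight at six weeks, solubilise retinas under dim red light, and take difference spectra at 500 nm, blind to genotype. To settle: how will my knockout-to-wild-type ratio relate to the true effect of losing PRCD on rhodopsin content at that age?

Let's start with the embryo, which sees Cas9 briefly and might be cut somewhere besides Prcd. An unlinked mutation has a one-in-two chance of passing through each backcross, so after seven its chance of remaining is roughly 1%. Even then, it would segregate independently of Prcd among our littermates. To mislead us, a second cut would have to lie close to Prcd and also alter rhodopsin content, which is very unlikely with a specific guide. Some flanking FVB sequence will persist, but the known major hazard, rd1, is on another chromosome and has been genotyped out.

Now let's be a rod on the final evening. Some of our rhodopsin has been bleached by room light, and in darkness the pigment epithelium supplies fresh chromophore. Regeneration normally takes roughly an hour or two, so the knockout would have to be many times slower to remain incomplete by morning. PRCD is a disc protein involved in disc formation, and we have little reason to expect such a visual-cycle block. Dim red light then bleaches very little during dissection, and the pigment stays stable in an ordinary mild detergent until we deliberately bleach it.

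During the transfer, could our knockout rods lose more material? Malformed discs can shed rhodopsin-bearing vesicles, and some might wash away. To shift the ratio by ten percent, though, we would need to lose about an extra tenth of the retina's entire pigment. With gentle dissection and the whole retina solubilised, a much smaller loss is likelier.

We should therefore expect the knockout-to-wild-type ratio to reflect the true effect of losing PRCD at six weeks, within sampling error. It measures bleachable rhodopsin per retina, so it properly includes any change in rod number or outer segment size. The plan can go ahead as written.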